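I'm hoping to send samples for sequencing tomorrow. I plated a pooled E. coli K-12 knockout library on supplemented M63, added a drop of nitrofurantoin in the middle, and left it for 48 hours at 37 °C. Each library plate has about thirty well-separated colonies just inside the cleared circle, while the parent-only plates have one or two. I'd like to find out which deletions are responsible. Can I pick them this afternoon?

Yes, pick them today. Waiting a week matters with sulfonamides, whose resistant mutants can grow too slowly inside the zone to show at two days. Your drug is nitrofurantoin, and you already have a clear excess of colonies over the parent, so the normal 48-hour reading applies. Sequence up to about 48 colonies per plate and call genes that appear in at least two separate colonies. Confirm each by mixing it 1:500 with the parent, repeating the 48-hour assay, and recovering it in at least three of four zone colonies.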